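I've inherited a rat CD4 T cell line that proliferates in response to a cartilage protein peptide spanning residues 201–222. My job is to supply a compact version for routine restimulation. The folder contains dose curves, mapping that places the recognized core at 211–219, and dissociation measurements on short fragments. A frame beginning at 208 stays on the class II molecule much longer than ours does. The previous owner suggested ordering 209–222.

I see the appeal of 209, which removes the rival's first anchor and keeps our P-2 and P-1 backbone contacts. But 207 and 208 are also our P-4 and P-3, and losing them could make the peptide several times weaker. Glycine padding would probably recover only some of that.

The off-rates don't persuade me either. They don't demonstrate competition, and the short fragments may understate our register's stability. Restimulation doesn't require a single register, so my default is native 207–222. I won't strengthen the core anchors, because the line might then respond poorly.

I'm borrowing a rule based largely on one mouse epitope, so I need to test it in rat cells. I'll compare the parent with starts at 207, 208 and 209, keeping the C-terminus and end groups identical. A 207–222 version with its first two residues changed to glycine will show whether length alone suffices.

For each repeated titration, I'll fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A shorter peptide must preserve both maximum and EC50. If losing 208 actually improves the response, I'll take competition seriously.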